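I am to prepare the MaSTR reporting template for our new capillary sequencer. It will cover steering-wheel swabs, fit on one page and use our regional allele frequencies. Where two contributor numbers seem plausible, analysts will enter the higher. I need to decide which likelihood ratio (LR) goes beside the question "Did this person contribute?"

Entering the higher number turns a guess into a constraint, and a fit will work around a bad constraint without complaint. I remember that polymer films modelled as unable to slide give convincing curves with viscosities far too low, because their speed has to be explained somehow.

Our model would sometimes have to invent genotypes for an absent person. That alone doesn't tell me the direction, but MaSTR's Simple LR is known to rise above 1 for non-contributors after overcounting, probably because it lets them swap positions between loci. For our instrument and trace swabs I can only suspect it, but the template could make false support routine.

So the field will say "Overall LR", with a note that its "sub-sub-source" label is no reason to prefer the "sub-source" Simple LR. Overall averages full-profile LRs over positions, which is what our question requires. I'll leave room for each plausible count. Before release, I'll overcount known mixtures on the new sequencer and check that non-contributors' Overall LRs stay below or near 1.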